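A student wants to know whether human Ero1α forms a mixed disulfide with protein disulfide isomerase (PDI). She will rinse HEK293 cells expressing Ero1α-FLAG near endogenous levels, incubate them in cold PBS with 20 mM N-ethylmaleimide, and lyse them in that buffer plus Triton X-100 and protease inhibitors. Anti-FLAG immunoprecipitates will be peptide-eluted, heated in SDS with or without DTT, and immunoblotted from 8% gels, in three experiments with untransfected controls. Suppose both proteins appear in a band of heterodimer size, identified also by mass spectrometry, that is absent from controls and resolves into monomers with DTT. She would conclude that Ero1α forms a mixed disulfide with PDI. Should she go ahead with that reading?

A mixed disulfide can form or disappear during handling, so I start with whether the bond on the blot existed in the cell. Lysis could let Ero1α and PDI oxidise or exchange disulfides artificially. Here, though, membrane-permeant N-ethylmaleimide reaches intact, cold cells at 20 mM and remains present during lysis. It should cap accessible thiols before the compartments are disrupted. Trapping may be imperfect, but a remaining free thiol in PDI would tend to resolve the intermediate, and she is making no claim about its abundance.

The complex then has to survive recovery. Triton should release these proteins from the endoplasmic reticulum, and peptide elution needs no reductant while leaving most of the antibody on the beads. That makes an immunoglobulin band an unlikely explanation, especially with clean untransfected controls. Some Ero1α could remain in the pellet or in larger complexes, but such losses would weaken the band rather than create it.

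Could the two proteins merely travel together? A noncovalent pair should separate on heating in SDS without DTT. Separate disulfide-linked homodimers deserve more thought, because the monomers are similar in size and mass spectrometry of a gel slice does not itself prove linkage. However, a PDI homodimer would have to be recovered specifically through Ero1α-FLAG and then comigrate with a separate Ero1α species. That is much more strained than a direct link, particularly as disulfide exchange is how an oxidase of this kind passes on oxidising equivalents. Mass spectrometry also addresses antibody cross-reaction with a PDI relative, and expression near endogenous levels makes forced pairing unlikely.

I think the remaining risk of an artefact is small, and I am confident enough that she should go ahead as planned. That outcome would support her reading that Ero1α forms a mixed disulfide with PDI in these cells.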